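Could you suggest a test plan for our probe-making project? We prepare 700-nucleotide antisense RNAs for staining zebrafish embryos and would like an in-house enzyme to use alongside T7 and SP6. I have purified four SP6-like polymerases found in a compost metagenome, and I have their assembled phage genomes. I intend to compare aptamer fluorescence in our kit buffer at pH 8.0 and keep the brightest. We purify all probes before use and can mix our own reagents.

Add pH 6.5 to that very first comparison. Even close relatives of familiar polymerases can have a narrow optimum there, and the kit buffer may reveal only a half to a sixth of their output. A reaction at 7.0 can still look poor, while whole-unit steps can jump over the peak. Few enzymes have been examined this way, so your own plate must tell you whether yours behave like this.

1. Derive each promoter from a consensus of motifs upstream of several genes in its own genome. Copying a fixed stretch before the capsid gene may cut part of it off.
2. Run the four candidates, T7 and no-enzyme blanks at pH 6.5 and 7.5, at 37 °C with equal enzyme concentrations. Include 6.0 and 8.0 if you have room.
3. Use 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0, since Tris holds acidic pH badly. Measure the warm mixture after adding NTPs and magnesium. Try both buffers at one intermediate pH to expose any effect of the buffer itself.
4. Dilute the finished reactions into a single neutral dye buffer. Otherwise, changes in reporter brightness will be confused with changes in transcription.
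5. Take any faint but active candidate through pH 6 to 9 in half units, going further if it does best at either end. Only then adjust promoter, temperature and magnesium.
6. Subtract the blanks, and divide each candidate's highest reading by T7's highest.
7. Make a real 700-nucleotide probe with the leaders, including your labeled nucleotide. Measure purified RNA mass and multiply by the full-length fraction from denaturing electrophoresis.

Choose on that last number. An enzyme that makes a short reporter well may still leave most of a longer probe unfinished.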